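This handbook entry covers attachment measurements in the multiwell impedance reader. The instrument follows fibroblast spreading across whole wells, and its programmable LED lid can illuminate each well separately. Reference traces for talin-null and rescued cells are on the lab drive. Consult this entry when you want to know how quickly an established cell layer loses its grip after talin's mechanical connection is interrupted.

1. Join talin with AsLOV2-Zdk2, which carries its usual loads for minutes in darkness. Covalent PhoCl and PhoCl2c look sturdier, but tension does not ensure quick release, even with about 300-fold brighter light.
2. Select V416L. Slow rebinding makes disruption more reliable, which matters when a signal averages many cells.
3. Split talin-1 after residue 447 and coexpress head–mCherry–AsLOV2 with Zdk2–YPet–rod in null cells. Confirm that dark spreading needs both, so that it reflects the joint.
4. Record a baseline, then pulse at 458 nm from about 3 mW/cm². Repeat the pulses, because linkages reform.
5. Illuminate light-insensitive wells (AsLOV2 C450A/L514K/G528A/L531E/N538E) equally to expose heating or damage. Shorten the intervals only while these remain steady.
6. Verify release on a microscope, because scanner settings may not transfer to LEDs. Use 514 and 561 nm, as 488 nm activates the pair. Look for shrinking cells and rods moving inward from stationary heads.
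7. Read impedance during pulsing, since the disconnection is not permanent.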